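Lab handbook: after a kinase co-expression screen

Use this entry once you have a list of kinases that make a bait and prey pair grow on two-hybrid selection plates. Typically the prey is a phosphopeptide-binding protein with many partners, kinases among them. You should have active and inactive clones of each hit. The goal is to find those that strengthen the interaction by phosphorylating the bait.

1. Replate with inactive-kinase and empty-prey controls. Eliminate only irreproducible or prey-independent hits, since these give no reliable evidence of interaction.
2. **Retain hits whose inactive clone grows, and log phosphorylation as undetermined.** A kinase that bridges the partners can trigger the reporter that way alone, hiding its catalytic contribution.
3. Check both forms for prey binding by co-immunoprecipitation. A positive supports bridging without excluding phosphorylation.
4. Put every retained hit into mammalian cells with bait, comparing active, inactive and vector conditions. Match expression so that abundance cannot explain a difference.
5. Quantify phosphoprotein stain over total protein for immunoprecipitated bait, and bound over input bait on recombinant prey beads. These ratios correct for the amount of bait.
6. Promote kinases when the active form raises both ratios over both controls beyond replicate noise, even if the inactive clone grew. List the rest as "not detected", because staining can miss individual sites.
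7. Titrate both forms in a functional assay. Start with candidates that needed activity in yeast and do not bind prey, because their results are least ambiguous.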